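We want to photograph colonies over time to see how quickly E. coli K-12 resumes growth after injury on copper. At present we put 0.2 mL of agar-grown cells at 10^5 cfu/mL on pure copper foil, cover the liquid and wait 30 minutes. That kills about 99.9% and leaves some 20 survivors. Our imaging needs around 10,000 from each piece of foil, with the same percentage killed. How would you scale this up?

Your film rests on solid metal, where the fraction killed can stay nearly unchanged up to 10^9 cfu/mL, despite the protection that copper-binding estimates predict. Use density = desired survivors / (film volume × surviving fraction), which gives 5 × 10^7 cfu/mL.

Above all, keep the exposure time and continue harvesting from agar, into 1/500 nutrient broth. Shortening contact or using liquid-grown cells would weaken the kill. Evidence on density is sparse and inconsistent across labs, so confirm the percentage at old, intermediate and new densities in one run with three independent cultures.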